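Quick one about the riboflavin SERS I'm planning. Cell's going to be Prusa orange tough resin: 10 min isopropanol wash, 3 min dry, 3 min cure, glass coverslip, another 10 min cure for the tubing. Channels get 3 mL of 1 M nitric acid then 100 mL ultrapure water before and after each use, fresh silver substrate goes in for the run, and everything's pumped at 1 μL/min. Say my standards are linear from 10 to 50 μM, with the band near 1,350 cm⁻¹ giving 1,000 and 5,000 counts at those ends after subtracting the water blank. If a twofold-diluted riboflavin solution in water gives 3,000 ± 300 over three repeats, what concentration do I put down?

The standards give a slope of 100 counts per μM with zero intercept. That calibration applies provided riboflavin in the sample reaches the silver in the same condition as riboflavin in the standards.

On entering the cell, the molecule meets resin previously exposed to nitric acid, which could in principle release Raman-active material or leave acid that attacks silver. However, brief contact with 1 M acid is mild for cured resin, 100 mL of water is a very large rinse for small channels, and the silver goes in fresh. Steady background is removed by the water blank. An interferent would have to contribute over 300 counts near 1,350 cm⁻¹, specifically during the sample runs, just to exceed the scatter. Nothing in the proportional calibration suggests this. The cleaning does need to be a separate, faster flush, since at 1 μL/min the acid would take 50 hours and the rinse about 69 days.

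The molecule then travels slowly, spending a minute for every microlitre of tubing and channel before adsorbing and meeting the laser. Riboflavin is light-sensitive, so some could degrade along the way or at the spot. Standards make the same journey under the same illumination, though, and flow keeps supplying fresh molecules, so any modest loss is built into the slope. With solutions kept shaded and read at a steady signal, there is no reason to expect a sample-specific bias.

The 3,000 counts correspond to 30 μM in the diluted solution, in the middle of the calibrated range. Correcting for the twofold dilution, the concentration to record is 60 ± 6 μM riboflavin in the original solution, where the uncertainty represents the scatter of the three repeats.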